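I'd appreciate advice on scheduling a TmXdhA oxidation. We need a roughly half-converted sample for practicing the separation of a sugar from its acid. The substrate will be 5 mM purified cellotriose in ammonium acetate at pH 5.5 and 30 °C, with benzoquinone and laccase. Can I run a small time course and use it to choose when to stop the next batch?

Yes, that time course is the right guide. Single-sugar curves become misleading when TmXdhA is offered several chain lengths together, because it then favors the longer ones more than its individual constants predict. Your substrate is purified cellotriose, so there is no other sugar to compete with it.

Set up triplicate 250 µL reactions with 5 mM cellotriose and 0.2 mM benzoquinone in 10 mM ammonium acetate, pH 5.5. Add 1.25 mU TmXdhA and 3.75 mU laccase, and shake at 400 rpm and 30 °C. Take aliquots after 1, 3, 7 and 24 hours.

Measure cellotriose and its acid against standards, using hydrophilic interaction chromatography with evaporative light scattering detection. Estimating conversion from mass spectrometry peak ratios would read high and make you stop too early.

Plot the converted fraction against time, adding a sampling point if the halfway mark falls in a wide gap. Then run the next batch under the same conditions and stop it at the time the curve gives.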